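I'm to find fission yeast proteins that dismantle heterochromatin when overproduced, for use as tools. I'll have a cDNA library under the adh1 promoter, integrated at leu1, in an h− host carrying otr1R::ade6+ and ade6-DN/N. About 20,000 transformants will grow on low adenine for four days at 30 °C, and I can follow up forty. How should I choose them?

Plasmid loss would ordinarily make me worry about patchy colonies, but these constructs are integrated.

What needs thought is that I'll be judging a molecular state by appearance, several steps downstream. It's easy to assume that the most extreme appearance marks the most complete loss. But the background can set where complete loss falls, and other defects can push the readout beyond it. Taking the extremes then selects for those other defects.

My readout is pigment, and the relevant background is the endogenous ade6 allele. With ade6-m210, clr4∆ is faint pink to nearly white. With ade6-DN/N it can be distinctly pink, despite having no H3K9 methylation. Chaperone and transcription mutants can be whiter, for unknown reasons, and silencing the pigment gene ade5 can whiten a colony whose reporter is still off. I don't know that overexpression will mimic any of these, but my forty palest might be just such clones, while the ones I want go in the bin.

Labs' results are mixed, so I'll first check the parent and an ade6-DN/N clr4∆ on my own screening medium. If that control is pink, I'll pick the matching pinks, leave both reds and near-whites, and restreak beside the controls. Next I'll measure tlh transcripts by RT-qPCR, since they should rise strongly with general heterochromatin loss. I'll accept a clone as a tool only when H3K9me2 ChIP, relative to act1, falls to background at both dg and tlh.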